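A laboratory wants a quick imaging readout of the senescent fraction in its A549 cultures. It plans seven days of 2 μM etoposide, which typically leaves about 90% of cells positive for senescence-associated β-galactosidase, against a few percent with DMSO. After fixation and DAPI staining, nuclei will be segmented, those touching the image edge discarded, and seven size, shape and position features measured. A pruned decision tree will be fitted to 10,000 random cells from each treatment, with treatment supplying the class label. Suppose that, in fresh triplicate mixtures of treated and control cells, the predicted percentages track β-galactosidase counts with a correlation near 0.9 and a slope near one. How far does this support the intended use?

If this readout eventually gave a wrong answer despite a good validation, where would I look? I would first suspect the training labels, because about a tenth of the treated cells are β-galactosidase-negative and a few percent of controls are positive. But each class is still overwhelmingly correct, and a pruned tree fitted to 20,000 cells should put its boundary in much the same place. Label noise would need to be far heavier to wreck it. The tree might call some negative treated cells senescent, giving an error of roughly ten percentage points at the top of the range, but serious distortion would have appeared in the comparison with staining.

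Next I wonder about the position features, since sparse treated cultures and crowded controls could let the tree learn layout. In fresh mixtures, though, both kinds of cell share the same fields. A classifier relying mainly on that shortcut would be unlikely to give a slope near one.

What the mixtures cannot see is the difference between recognising senescence and recognising prolonged etoposide exposure, because the two rise together. That would matter if the laboratory moved to a treatment that enlarged nuclei without lasting arrest, or caused senescence with little enlargement. In these cultures, however, nuclear enlargement is a real part of the senescent phenotype, and most treated cells carry the marker, so the proxy is reasonable.

I think the result supports the intended use: a quick population estimate of the β-galactosidase-positive senescent fraction in A549 cultures under these conditions. Treatment labels are adequate for that. I would read the intercept and scatter from the existing mixtures to establish how small a fraction or change it can resolve. It does not validate each individual cell's classification, and a different inducer or cell line would need its own comparison with staining.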